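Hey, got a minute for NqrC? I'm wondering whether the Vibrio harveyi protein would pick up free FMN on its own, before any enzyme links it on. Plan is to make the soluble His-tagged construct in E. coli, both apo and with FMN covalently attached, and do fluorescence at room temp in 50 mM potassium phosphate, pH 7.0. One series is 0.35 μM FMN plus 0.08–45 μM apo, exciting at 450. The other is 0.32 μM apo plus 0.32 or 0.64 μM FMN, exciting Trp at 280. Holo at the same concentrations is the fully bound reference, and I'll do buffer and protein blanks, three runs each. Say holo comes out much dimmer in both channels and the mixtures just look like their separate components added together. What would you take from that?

Let's start with what makes holo dim. Flavin fluorescence responds to residues packed against the ring, while tryptophan loses energy to a nearby flavin. Both report proximity. With no binding, we'd see the separate signals simply add.

Could a noncovalent complex stay bright because quenching needs the bond? In NqrC, that bond joins a threonine to FMN's phosphate, at the far end of the ribityl chain, so it barely affects the ring electronically. FMN in the same pocket should be quenched with or without it. To hide, a complex would need its ring outside that environment, which wouldn't be holo-like binding.

Could background or absorption mask quenching? Our blanks cover fluorescence from concentrated protein, and submicromolar FMN absorbs too little to matter.

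Now we size the sensitivity. At 45 μM apo, a dissociation constant of 45 μM would put half the FMN in the pocket, and 400 μM would still put about 10% there. The tryptophan series only tests tight binding, around a few micromolar or below.

So we'd conclude that apo-NqrC doesn't appreciably bind free FMN in a holo-like way under these conditions. If we can resolve 10% occupancy, any such binding has a dissociation constant above roughly 0.4 mM, consistent with needing enzymatic attachment to retain the flavin.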